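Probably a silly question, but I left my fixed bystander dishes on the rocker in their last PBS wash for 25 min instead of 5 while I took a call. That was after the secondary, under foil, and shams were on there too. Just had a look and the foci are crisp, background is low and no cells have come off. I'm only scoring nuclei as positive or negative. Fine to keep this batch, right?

Yes, keep it. An extra 20 minutes in PBS after the secondary is harmless to fixed cells, and plenty of protocols wash that long on purpose. Bound antibody stays put over that time, and the foil protected the fluorophore.

The only things to look for were faded signal and lifted cells, and you've checked both. Your shams had the same wash, so the comparison holds, particularly for positive or negative scoring.

Counterstain and mount as usual, then image shams and irradiated dishes at the same settings and score with your normal threshold. If you aren't imaging today, store them in the dark at 4 °C, sealed so they don't dry out.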